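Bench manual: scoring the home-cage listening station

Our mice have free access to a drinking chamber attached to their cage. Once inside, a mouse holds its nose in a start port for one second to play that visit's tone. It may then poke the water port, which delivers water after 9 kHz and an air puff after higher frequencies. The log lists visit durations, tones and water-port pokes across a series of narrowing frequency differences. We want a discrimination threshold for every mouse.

1. Score every visit on which a tone played. Brief visits distort thresholds when entry alone triggers the tone, because mice with no interest in drinking get counted as withholding. Here the start-port hold makes each trial deliberate, so no duration cutoff is needed. Leaving promptly after the tone counts as withholding.
2. Tally trials by mouse and frequency difference, pairing safe and punished trials from identical days, since willingness to poke shifts over the series.
3. Obtain each rate as (trials without a water-port poke + 0.5)/(trials + 1). This gives the hit rate H for punished tones and the false-alarm rate F for safe tones, and keeps perfect performance from producing infinite scores.
4. Apply the inverse normal cumulative distribution, z, and report the frequency difference at which d′ = z(H) − z(F) crosses 1, so that all mice are compared at equal sensitivity.
5. Follow the criterion, −[z(H) + z(F)]/2, as well, because mice hold back more when tones sound alike.
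6. Finish by repeating an easy difference. Recovered performance shows that the animals were still following the task.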